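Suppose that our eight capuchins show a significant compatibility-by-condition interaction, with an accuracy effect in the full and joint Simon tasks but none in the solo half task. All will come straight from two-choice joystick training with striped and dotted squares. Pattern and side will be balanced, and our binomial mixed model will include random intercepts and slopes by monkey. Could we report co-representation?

Reviewers often worry about treating repeated trials as independent, but your model addresses that. It cannot tell, however, whether a control's two scores were free to differ. Subjects taught to answer every trial may keep doing so with only one answer available, making equality inevitable.

For your monkeys, constant solo pushing would give 50% in each compatibility cell. The interaction could then be highly significant without the partner's actions being represented at all.

You can interpret that zero only after showing selective withholding. This problem may not arise in every colony, as findings are mixed, so examine each animal's go response rate, H, and no-go response rate, F. Accuracy is (H + 1 − F)/2, and if both rates are near one, the control has failed. In that case, reward correct waiting and pushing with central patterns until the monkeys can withhold for the whole window, then repeat the conditions. A solo effect would show that no partner is needed. Without that retest, a failed control means reporting that co-representation cannot be established.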